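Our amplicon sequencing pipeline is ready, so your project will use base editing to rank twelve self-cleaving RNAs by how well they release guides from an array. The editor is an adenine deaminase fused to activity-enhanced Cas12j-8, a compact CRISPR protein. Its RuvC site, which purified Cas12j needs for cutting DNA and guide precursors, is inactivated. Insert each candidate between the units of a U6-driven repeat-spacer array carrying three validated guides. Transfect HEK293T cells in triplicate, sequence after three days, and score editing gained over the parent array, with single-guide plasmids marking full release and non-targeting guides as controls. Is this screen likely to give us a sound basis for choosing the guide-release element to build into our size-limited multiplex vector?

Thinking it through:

Your score depends on the parent array editing much less well than the single guides. That seems reasonable at first, since inactivating RuvC should remove the protein's own ability to process precursors. But a requirement seen with purified protein does not establish what happens in HEK293T cells. The editor should still bind the repeats, and cellular nucleases can cut exposed RNA while the bound portion stays protected. A base editor also needs only to bind and open its target, which an incompletely trimmed guide may support. Either route could make the parent array work without any added element.

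If so, there would be little gain to rank. Suppose single guides give 40% editing and the parent gives 35%. With a replicate standard deviation of three points, the difference between two triplicate means has a standard error of about 2.4 points. Twelve candidates would be competing within a five-point window, and the apparent winner could easily be noise. You might then spend scarce vector space on something unnecessary. Your controls would reveal this, but only after you had built and tested everything.

The other concerns trouble me less. Ribozymes leave different ends and can misfold beside a spacer, so editing will not measure cleavage alone. However, useful guide output is what you want, provided the final vector keeps the same context. Differences in editability among the three targets are also manageable, because each has its own single-guide reference.

I would hold off on cloning the twelve and first compare the parent array with the single-guide plasmids at all three sites, matching editor and guide cassette doses. I cannot say that the parent will work well, but the possibility is substantial enough that I would not yet trust the screen to discriminate. If it falls short by much more than replicate scatter, proceed with the screen as designed. If it comes close to the single guides, build the plain array into your vector and save the space.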